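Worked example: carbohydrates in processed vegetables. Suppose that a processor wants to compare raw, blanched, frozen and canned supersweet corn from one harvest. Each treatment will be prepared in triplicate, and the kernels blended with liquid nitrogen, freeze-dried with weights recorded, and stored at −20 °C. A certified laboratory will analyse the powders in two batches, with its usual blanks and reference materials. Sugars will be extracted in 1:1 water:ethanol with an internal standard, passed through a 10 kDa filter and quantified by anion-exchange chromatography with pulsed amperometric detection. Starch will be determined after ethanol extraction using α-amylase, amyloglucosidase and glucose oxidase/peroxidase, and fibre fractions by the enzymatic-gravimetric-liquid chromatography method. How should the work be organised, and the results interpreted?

Aqueous ethanol dissolves the small sugars, the filter removes enzymes and other large molecules, and chromatography separates glucose, fructose and sucrose for measurement against standards. Starch is measured as the glucose released by digestion, after ethanol has washed out the free sugars. The fibre method removes digestible starch and protein, weighs the larger fibre fractions and measures the small soluble ones by chromatography.

Could these steps consistently read high or low? The internal standard corrects for handling losses, blanks reveal reagent contributions, and reference materials expose poor recovery or digestion. Every treatment also passes through the same procedures, so a remaining bias of a few per cent would move them together and barely alter the comparison. With those controls in range, the amounts can be accepted as reported.

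Randomise the corn among the twelve preparations, freeze the raw kernels promptly, and put every treatment in both analytical batches. Drain the canned kernels consistently. Use the recorded weights to report results per 100 g as eaten and per 100 g of dry matter, comparing treatments by analysis of variance with the three preparations as replicates.

Expect sucrose to dominate the sugars and starch to be low for maize. Sugars will probably fall modestly with blanching, change little more with freezing, and fall most with canning as they leach into the liquid. Starch and fibre may consequently rise as a share of dry matter without any being formed. Differences clearly exceeding replicate variation are processing effects for this harvest.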